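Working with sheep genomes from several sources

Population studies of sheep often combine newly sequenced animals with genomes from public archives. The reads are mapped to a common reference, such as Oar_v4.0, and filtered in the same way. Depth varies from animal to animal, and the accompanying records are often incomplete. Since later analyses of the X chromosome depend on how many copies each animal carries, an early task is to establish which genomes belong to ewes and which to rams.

The ratio of X coverage to autosomal coverage, Rx, separates the sexes, provided that the boundaries are drawn from the observed values. In principle, ewes should score 1.0 and rams 0.5. On Oar_v4.0 at mapping quality 20, expect roughly 0.74 and 0.42. The human convention requires a confidence interval above 0.80 for females or below 0.60 for males, so it recognises rams while leaving typical ewes unassigned. Greater depth cannot help, because the displacement is systematic. An incomplete assembly is the suspected, though untested, explanation.

Begin by calculating mapped reads per unit length for each chromosome. Form 26 ratios by dividing the X figure by that of each autosome. Their mean is Rx, and their standard deviation divided by √26 is its standard error, SE.

Next comes the decisive step, which is to inspect a histogram of all identically processed animals. Once two distinct modes are evident, locate them using k-means with k = 2 and read the higher as female. Set one boundary below that group and another above the male group, with unassigned space between. For Oar_v4.0, start with these rules, which also serve when only a few sheep are available:

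- An animal is XX if Rx − 1.96 × SE > 0.65.
- An animal is XY if Rx + 1.96 × SE < 0.50.
- Any other animal is undetermined.

The female mean should be about double the male mean. A narrow interval near 0.74 is ordinary for a ewe, whereas a value outside both groups warrants a search for mixed DNA or a chromosomal abnormality. A histogram with one mode calls for known-sex controls, since k-means returns two groups regardless.

These boundaries lack independent validation, so test them against whatever sexes are recorded. Recalibrate for a different assembly, species or filter, and for ancient DNA. Where the groups do fall near 1.0 and 0.5, the conventional boundaries are adequate.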